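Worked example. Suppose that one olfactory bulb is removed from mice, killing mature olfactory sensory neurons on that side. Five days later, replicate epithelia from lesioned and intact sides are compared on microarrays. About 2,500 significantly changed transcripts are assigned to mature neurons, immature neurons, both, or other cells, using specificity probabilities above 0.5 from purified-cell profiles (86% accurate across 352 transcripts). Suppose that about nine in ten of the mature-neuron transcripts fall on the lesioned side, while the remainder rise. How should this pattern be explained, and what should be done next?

I start with what losing the cells should do. Five days after bulb removal, most mature neurons on that side are gone, so transcripts confined to them should fall. That accounts for the nine in ten without any regulation within a cell. The rising tenth is tempting to read as an injury programme in surviving or dying neurons, but if only a fifth of them remained, as a rough illustration, each would need several times its normal expression just to hold the tissue signal level.

I then ask how reliable the labels are. An accuracy of 86% means about 14% were wrong in the validation set, which is the same order as the 10% behaving unexpectedly. The error rate for the mature class may differ, but a cutoff of 0.5 admits marginal assignments, and no unusual failure is needed to explain every exception. A transcript really belonging to immature neurons, progenitors or other surviving cells would tend to rise, both because those cells now supply more of the RNA and because some are multiplying. Selecting significant changes would readily collect such errors.

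I also remember that specificity in purified cells need not hold after injury. A transcript normally enriched in mature neurons could be switched on in basal cells or brought in by macrophages. This may explain some cases, and again requires no response in mature neurons.

I would attribute the falling majority to neuron loss, and the rising minority most probably to misassignment or expression in other cells. I would not report it as mature-neuron upregulation. Next I would check whether the risers cluster near 0.5 and drop out at a stricter cutoff, then localize a selection, including high-confidence ones, by in situ hybridization on both sides with Omp, Gap43, basal-cell and macrophage markers. Only increased signal within Omp-positive cells would support a mature-neuron response.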